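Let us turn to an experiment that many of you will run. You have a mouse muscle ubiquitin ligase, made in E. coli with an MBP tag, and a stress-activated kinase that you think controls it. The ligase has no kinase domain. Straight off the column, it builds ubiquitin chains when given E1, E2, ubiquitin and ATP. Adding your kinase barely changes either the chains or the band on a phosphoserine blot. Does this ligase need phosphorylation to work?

You cannot tell yet, because the bacterium may have got there first. Its own Ser/Thr kinases can apparently phosphorylate a foreign protein enough to activate it. We have little evidence on how often, so test your own preparation.

You need three states: as purified, stripped and restored. Keep some protein untouched. Strip another portion with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, raising the dose until the blot signal bottoms out. Run a mock tube beside it. Purify the phosphatase away, then give the stripped ligase active or dead kinase in kinase buffer with 0.2 mM ATP for an hour at 30°C. For every tube, divide phosphoserine signal by MBP signal and assay equal amounts of ligase, making sure the chains are not on the kinase.

If both readouts fall and then return, phosphorylation probably promotes activity. Why insist on the return? Because damaged protein loses activity too. Only if the chains persist after the phosphate is demonstrably gone may you call it dispensable, and then only in this assay.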